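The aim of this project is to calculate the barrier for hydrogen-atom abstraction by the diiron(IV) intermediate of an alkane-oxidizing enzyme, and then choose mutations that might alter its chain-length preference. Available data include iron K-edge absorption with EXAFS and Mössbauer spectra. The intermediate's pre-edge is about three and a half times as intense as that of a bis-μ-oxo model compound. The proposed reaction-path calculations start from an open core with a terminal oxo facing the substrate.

Every barrier depends on the starting core, so we will establish that first. Uneven bridging can roughly quadruple a closed core's calculated pre-edge area, so this intensity does not demonstrate a terminal oxo. We will test open, symmetric closed, and distorted closed models against the EXAFS Fe–Fe distance, expecting about 2.8–3.0 Å for closed and at least 3.2 Å for open, and against Mössbauer evidence of iron equivalence. A long distance with similar irons will justify the open starting point. If no model uniquely fits, we will calculate barriers for both topologies and postpone choosing mutations.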